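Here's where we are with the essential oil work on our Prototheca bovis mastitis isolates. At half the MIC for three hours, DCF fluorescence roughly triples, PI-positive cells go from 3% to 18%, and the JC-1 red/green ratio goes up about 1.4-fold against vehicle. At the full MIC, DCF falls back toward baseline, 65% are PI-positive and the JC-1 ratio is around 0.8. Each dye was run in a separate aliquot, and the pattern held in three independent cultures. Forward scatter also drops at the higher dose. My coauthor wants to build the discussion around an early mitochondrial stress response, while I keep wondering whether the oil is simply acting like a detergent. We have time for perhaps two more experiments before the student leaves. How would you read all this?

I lean toward membrane damage. Rising PI uptake, falling scatter and loss of DCF at the MIC all fit leaky cells. Mitochondrial stress at half the MIC remains possible, but 18% are already permeable, so nothing shows it comes first. The JC-1 rise could simply reflect better dye entry, and separate aliquots can't tell you which cells produced each signal. Don't call it hyperpolarization, because in the related P. wickerhamii even the depolarizing control CCCP can raise the ratio. Whether P. bovis does this is uncertain.

First, check whether red rose or green fell in your existing files. Then I'd run these:

1. Do a time course at half the MIC, sampling at 5, 15, 30, 60 and 180 minutes. Pair DCF and JC-1 each with a far-red dead stain and analyze intact cells. Include CCCP at several concentrations, cell-free oil with dye, and SDS titrated to similar killing. Unless CCCP clearly lowers the ratio, neither your 1.4 nor your 0.8 shows whether or which way potential changed. Changes that precede leakage and are absent with SDS would support your coauthor, while matching patterns would support you.
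2. Measure oxygen consumption at those early times, normalized to intact cells. Altered respiration before leakage would be independent evidence of mitochondrial involvement. Without an electrode, measure early potassium or ATP release to test membrane damage directly.

If the results stay ambiguous, write that the oil causes dose-dependent membrane permeabilization, with increased probe oxidation at subinhibitory concentrations, and offer mitochondrial involvement as a hypothesis. Report the JC-1 ratios alongside the CCCP result, without assigning a direction to potential.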